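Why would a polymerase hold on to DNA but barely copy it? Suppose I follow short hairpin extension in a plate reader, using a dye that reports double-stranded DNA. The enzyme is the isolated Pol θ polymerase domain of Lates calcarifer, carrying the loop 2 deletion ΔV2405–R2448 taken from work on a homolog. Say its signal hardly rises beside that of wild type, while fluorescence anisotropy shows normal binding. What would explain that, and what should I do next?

Put back R2448 alone, making ΔV2405–M2447, and titrate it beside your mutant, wild type and the interior deletion ΔP2402–P2441. The add-back and interior deletion both have roughly wild-type activity, because the defect comes from losing that one hinge arginine. Why it matters is unsettled: it may align the primer, or its removal may strain the hinge.

Normal binding cannot distinguish hinge from body, and neither can a different substrate, since your mutant lacks both. Inspect the ends of any copied deletion for contacts, and here attribute the rescued defect to the boundary.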